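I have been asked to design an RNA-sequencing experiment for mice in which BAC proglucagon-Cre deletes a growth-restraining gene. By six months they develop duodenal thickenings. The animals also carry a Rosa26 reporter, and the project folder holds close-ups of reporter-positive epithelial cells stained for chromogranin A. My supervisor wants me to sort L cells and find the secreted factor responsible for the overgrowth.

I could be sorting the wrong cells. This driver also labels hormone-negative villus mesenchyme, which appears postnatally and might itself drive the overgrowth. Chromogranin A cannot identify it. First I will stain adult control gut and lesions for GLP-1, vimentin and α-smooth muscle actin, scoring lamina propria alongside epithelium by position, shape and hormone content. If stroma is labelled, I will test expression and deletion in separated fractions. Should both express the gene, an epithelium-restricted knockout must reproduce the thickenings before I pursue an L-cell factor.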